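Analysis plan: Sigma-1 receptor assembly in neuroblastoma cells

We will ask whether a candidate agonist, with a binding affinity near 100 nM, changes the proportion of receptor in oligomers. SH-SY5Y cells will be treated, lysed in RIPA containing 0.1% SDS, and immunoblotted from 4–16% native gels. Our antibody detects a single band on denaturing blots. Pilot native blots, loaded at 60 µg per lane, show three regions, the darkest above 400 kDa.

The top region will be treated as probably non-specific. Heavily loaded RIPA lysate can give strong signal there without any receptor, and a clean denaturing blot cannot exclude this because native gels present different epitopes. Counting it would compress drug effects and inflate oligomer estimates. Background equal to the specific signal would make a true 20% read as 60%.

1. We will run wild-type and knockout lysates on the same native gel and accept only regions that disappear in the knockout. This control matters most.

2. We will compare 25 and 60 µg loads. Top background should weaken at 25 µg, although fading alone proves nothing. We will use 60 µg to reveal weak oligomers only if the regions stay separate.

3. Intact cells will receive the antagonist BD-1047 at 2 µM for three hours. Signal should move markedly from the lower region to the middle.

4. If these controls agree, we will label the top non-specific, the middle oligomers (O), and the bottom protomers (P), which may include dimers. Until then, the labels are provisional.

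5. We will calculate O/(O+P) and P/(O+P) within each lane, omitting the top entirely. We will not normalise to a denaturing blot, where antibody reactivity may differ.

6. Untreated receptor runs mostly as protomer in this buffer, so agonist alone may show little effect. We will find a low antagonist dose that still stabilises oligomers, starting at 0.05 µM, and co-incubate the candidate at up to a 1,000-fold excess. The comparator will be antagonist alone, with PRE-084 as the positive control agonist. High doses of lipid-like compounds could perturb membranes, so agonism will need functional confirmation.

These assignments rest on limited evidence, and large assemblies can be real in milder detergents. We will repeat the knockout comparison whenever cells, antibody or buffer change. Our fractions will describe what survives extraction, without establishing stoichiometry or proportions in living cells.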